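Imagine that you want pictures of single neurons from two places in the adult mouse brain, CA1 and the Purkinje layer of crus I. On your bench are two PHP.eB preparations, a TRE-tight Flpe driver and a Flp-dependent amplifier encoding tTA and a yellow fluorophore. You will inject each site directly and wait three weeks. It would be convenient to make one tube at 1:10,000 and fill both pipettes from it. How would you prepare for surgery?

The same sparseness takes very different driver doses in different regions. In CA1, 1:10,000–1:1,000 lights up as many as about a tenth of infected cells. Purkinje cells look similarly sparse at 1:30, with 30–300 times more driver. Your shared tube may therefore leave crus I short of labelled cells.

So make separate tubes. For the cerebellum, lead with 1:30 and compare 1:300 and 1:3,000, changing nothing except the driver. Add a constant dose of constitutive blue marker, and count yellow cells among the blue. Keep 1:10,000 for CA1, and give crus I the ratio that yields distinguishable arbors.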